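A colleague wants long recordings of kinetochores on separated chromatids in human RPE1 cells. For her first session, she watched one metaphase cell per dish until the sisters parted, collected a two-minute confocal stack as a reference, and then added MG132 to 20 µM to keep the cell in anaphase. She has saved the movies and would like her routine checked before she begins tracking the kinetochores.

Add the MG132 at anaphase onset, or 1–2 minutes before, and collect the reference stack earlier. In RPE1 cells, even a delay of 1–2 minutes lets too much cyclin B disappear before inhibition begins, so check the existing movies for decondensation and nuclear reformation.

Match the lead time to the drug's lag whenever you change cell type. Drosophila S2 cells respond so slowly that you must dose many marked metaphases and keep those separating about 30–60 minutes later. That estimate comes from few cells and needs confirming in a pilot dish.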